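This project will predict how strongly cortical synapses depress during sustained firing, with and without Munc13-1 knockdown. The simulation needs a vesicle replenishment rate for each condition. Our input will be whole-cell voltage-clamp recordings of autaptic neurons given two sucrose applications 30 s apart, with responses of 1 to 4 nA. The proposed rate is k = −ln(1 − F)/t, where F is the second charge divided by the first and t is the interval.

We will not enter F as the fraction refilled. Sucrose can increase access resistance and reduce the second response, which would lower k and exaggerate predicted depression. We will measure resistance 100 ms before each application, dividing a 5 mV step by its peak capacitive current.

F will serve as a relative comparison, after checking that conditions share similar resistance changes and amplitudes. To test sensitivity, we will rerun simulations from traces corrected as I/(1 − I × R/V), using current magnitude I, uncompensated resistance R and driving force V. Absolute predictions will remain provisional.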